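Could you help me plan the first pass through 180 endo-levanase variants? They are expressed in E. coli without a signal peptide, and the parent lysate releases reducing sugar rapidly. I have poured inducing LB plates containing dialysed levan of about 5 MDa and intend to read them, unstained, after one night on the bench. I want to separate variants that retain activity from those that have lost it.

Most people would keep the spots with clear halos and discard the rest. Here that could eliminate your best variants, and even the parent, because partly digested levan can make agar cloudier. Clearing probably requires further hydrolysis of the longer fragments.

Start with a pilot plate carrying 5 µL spots of parent and empty-vector cultures. If possible, add about 20 µg of purified enzyme, which may produce a clear centre edged with haze. Next morning, cut plugs from each zone, its border, distant agar and the control. Melt them at 100°C and run 0.5 µL of each on silica thin-layer chromatography beside levan and small-sugar standards. Intact levan remains at the origin, while a ladder confined to the zone and border supports endo-cleavage. This pilot matters because the pattern rests on a single enzyme and levan.

Then screen the variants, logging turbid and clear zones separately and advancing both for the same confirmation. Rank the survivors by their initial rates of reducing-sugar release, since halo clarity is an unreliable measure of activity.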